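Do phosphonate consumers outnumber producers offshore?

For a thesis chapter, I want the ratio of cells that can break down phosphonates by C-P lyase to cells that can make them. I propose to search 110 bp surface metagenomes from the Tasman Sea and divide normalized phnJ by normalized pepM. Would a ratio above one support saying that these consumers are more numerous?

Using one marker per pathway is customary, but it assumes that each marker agrees with its required partners. In surface seawater, pepM does closely match its partner aepY. By contrast, short-read phnJ estimates often run about ten times those for phnI, and well above phnM. A ratio of three could therefore become 0.3 just by changing the numerator gene, reversing your conclusion.

Count phnI, phnJ and phnM along with pepM and aepY. Express each as hits ÷ gene length ÷ average copies in genomes that carry it. Scale that by dividing by the average hits per unit length of recA, atpD, tufA, gyrB and hsp70. Confirm that the two producer genes match, then see whether the three lyase genes give similar abundances, best-hit taxa and patterns across your samples.

If they do, report the ratio. If they conflict, the lowest has no proven claim to be the true one. Show a ratio for each lyase gene, and if those fall on both sides of one, leave the question of which group is larger open.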